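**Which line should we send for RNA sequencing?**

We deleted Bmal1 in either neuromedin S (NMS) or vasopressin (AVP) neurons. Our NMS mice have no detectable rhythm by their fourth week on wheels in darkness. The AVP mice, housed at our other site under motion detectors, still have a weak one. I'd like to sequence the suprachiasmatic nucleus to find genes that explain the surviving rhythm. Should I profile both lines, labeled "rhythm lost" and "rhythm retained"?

Hold off, because those labels may describe your equipment. AVP Bmal1 knockouts generally stay weakly rhythmic in home cages, but most also lose their running rhythm after 10–20 days in darkness. Conversely, NMS knockouts resemble them in home-cage activity and temperature. You could be sequencing to explain a difference that doesn't exist. Assays tend to agree about period in robust mutants, but don't count on wheels to bring out a fragile rhythm.

Establish the labels first:

1. Record both lines and their controls with the same assay for four weeks in darkness. Ideally, include groups with and without wheels, measuring motion in all.
2. Run each mouse's chi-square periodogram on days 1–10 and 19–28 separately, since early cycles can carry a whole-record test.
3. Confirm that controls pass both windows and mutants run enough to score.
4. Compare late rhythmic fractions within each assay.

Sequence that contrast only if it survives. Reports from other labs are mixed, and wheels haven't been shown to cause the loss, so let your matched recordings decide.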